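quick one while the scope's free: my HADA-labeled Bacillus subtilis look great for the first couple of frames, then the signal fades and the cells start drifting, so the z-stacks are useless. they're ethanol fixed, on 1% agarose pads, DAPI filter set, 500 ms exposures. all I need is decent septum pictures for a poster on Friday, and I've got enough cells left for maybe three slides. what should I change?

The fading is almost certainly photobleaching, since HADA bleaches quickly, and the drift is probably a wet or unsealed pad. Skip the z-stacks, because one mid-cell plane shows Bacillus septa well.

1. Find and focus cells in phase contrast or brightfield, with the fluorescence shutter closed. Take one HADA image, then move well beyond the illuminated area for the next.
2. Start at 100 to 200 ms with about 25% lamp power, using your highest NA oil objective. If that's noisy, lengthen the exposure, since you only need one good frame. Try 2 by 2 binning if your pixels are small enough.
3. Check the excitation filter. HADA absorbs best near 405 nm, and many DAPI sets excite near 360 nm. Use a 395 or 405 nm source and matching filter if available, but your current set evidently works.
4. Make a flat 1.5 to 2% agarose pad in PBS at about pH 7.4, since HADA dims in acid. Wash off any remaining ethanol, spot 1 µL of cells, and let the liquid soak in before adding the coverslip.
5. Seal with VALAP or use a Gene Frame, then leave the slide on the stage in the dark for ten minutes.

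Use the first slide to settle the exposure and check drift with a minute of transmitted light images. Cells moving independently mean excess liquid, while the whole field sliding means the pad is drying or settling. Collect 20 or so fresh fields from the second slide, and keep the third in reserve.

If they still move or fade, stick the last cells to a poly-L-lysine coverslip and mount in an antifade without DAPI. If you really want depth, take just three to five planes, 0.3 µm apart.

Before using any cells, look at the first frames of your existing stacks. Any that caught the septa in focus may already be good enough for Friday.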